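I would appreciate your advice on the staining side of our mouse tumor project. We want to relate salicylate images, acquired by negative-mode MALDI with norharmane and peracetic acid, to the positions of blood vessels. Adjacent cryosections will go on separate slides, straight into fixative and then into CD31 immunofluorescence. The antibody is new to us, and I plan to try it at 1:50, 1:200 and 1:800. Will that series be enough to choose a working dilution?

Yes, that is a reasonable series, provided it covers the supplier's suggested dilution. The part of a project like yours that needs closely spaced concentrations is the peracetic acid in the matrix. In mouse liver, kidney and one or more tumor types, it boosts salicylate signal at 5 mM, yet testing only 1 and 10 mM would hide the boost. Your staining sections go directly into fixative on their own slides. They never encounter the spray, so its narrow dose range has no bearing on the antibody.

Stain consecutive sections at your three dilutions, keeping fixation, blocking, incubation times and secondary antibody constant. Include a section without primary antibody and a well-vascularized mouse tissue as a positive control. Photograph them all at one exposure that avoids saturation, and compare vessel staining with the surrounding background in viable tumor.

Run 1:50, 1:200 and 1:800 as you proposed, and use the most dilute one that still outlines small vessels clearly for your overlays.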